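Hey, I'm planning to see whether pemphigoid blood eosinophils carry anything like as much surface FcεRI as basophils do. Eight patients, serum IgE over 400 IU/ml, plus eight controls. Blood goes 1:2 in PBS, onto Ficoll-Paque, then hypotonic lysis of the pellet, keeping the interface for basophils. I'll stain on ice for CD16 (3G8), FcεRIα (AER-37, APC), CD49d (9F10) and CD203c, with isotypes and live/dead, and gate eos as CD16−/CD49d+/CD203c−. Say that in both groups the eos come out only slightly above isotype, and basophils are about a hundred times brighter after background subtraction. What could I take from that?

The APC signal reflects accessible FcεRIα plus nonspecific binding and autofluorescence. At these IgE levels, many receptors will be occupied, which could hide them from an antibody directed at the IgE-binding site. AER-37, however, binds a separate epitope and detects occupied receptor. The bright basophils, exposed to the same plasma, also argue against masking.

Eosinophils have appreciable background, although autofluorescence is lower in APC. With no receptor at all, they would sit at isotype or slightly above it if the match were imperfect. This matters for calling them weakly positive, but could not conceal basophil-level staining.

Only the pellet undergoes hypotonic lysis, but a brief exposure is very unlikely to strip about 99% of a transmembrane receptor from cells that remain viable and retain CD49d.

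The result would show that the recovered blood eosinophils carry far less surface FcεRI than basophils, even in high-IgE pemphigoid, with no evident increase over controls. The hundredfold figure is approximate because its denominator is close to background. Eosinophil expression is best described as low or near the detection limit, which leaves open a small functional pool or higher expression in lesional skin.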